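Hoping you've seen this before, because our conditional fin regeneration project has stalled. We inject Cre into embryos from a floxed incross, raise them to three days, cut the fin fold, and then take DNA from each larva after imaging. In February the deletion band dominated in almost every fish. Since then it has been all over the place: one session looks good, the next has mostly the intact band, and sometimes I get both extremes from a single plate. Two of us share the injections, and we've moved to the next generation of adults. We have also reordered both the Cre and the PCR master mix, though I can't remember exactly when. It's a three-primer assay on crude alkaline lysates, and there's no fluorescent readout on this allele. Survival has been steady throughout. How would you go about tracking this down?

My best bet is uneven Cre delivery, perhaps exposed by a weaker lot, since a reagent change alone wouldn't explain both extremes on one plate. Check the PCR and your dose first, though, because that needs no new fish.

- Rerun good and poor lysates, including February's if available, neat and diluted 1:10. Run the intact and deletion reactions separately, with uninjected DNA as a control. If the results shift, suspect lysate quality or primer competition, and use cleaner DNA and separate reactions or qPCR.
- If you use TAT-Cre protein, calculate the dose from each lot's mass concentration. Aim for 1 to 2 ng (1 nL at 1 to 2 µg/µL), though your locus may differ. Around 0.5 ng most larvae are mosaic, so small differences in drop size matter a lot.
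- Next, split one clutch between both injectors and both Cre lots, if any old stock remains, and genotype about 12 larvae per group. Use fresh aliquots, phenol red and a measured 1 nL into the cell at the one-cell stage. A difference between people points to technique, while a difference between lots calls for retitration. Scatter in every group suggests clogging, late injection or a marginal dose, so compare early and late rows and try double the concentration.
- Fin clip the new adults to confirm they are homozygous floxed. A wild-type allele cannot delete and may pass for your intact band.

If it remains variable, try 25 to 50 pg of Cre mRNA, rising towards 300 pg if deletion is incomplete and survival allows. Injecting a few lox reporter embryos with the same needle gives you a visible check on each session before you cut any fins.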